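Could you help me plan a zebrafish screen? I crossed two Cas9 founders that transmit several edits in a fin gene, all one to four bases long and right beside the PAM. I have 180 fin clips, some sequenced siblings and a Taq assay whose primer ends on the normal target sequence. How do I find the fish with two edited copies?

Calibrate first, because at 1.5 mM MgCl₂ such small edits can amplify like wild type. Using flanking PCR products from wild-type and biallelic siblings, including one-base mutants, run both an annealing gradient and a fine magnesium series at fixed dNTPs. Heat alone sometimes works at 16–30 cycles, though not in every lab, so check yours. A narrow range near 0.8–1.0 mM can keep mutants blank through 40–45 cycles while revealing roughly 1% wild type. Choose conditions that repeatedly amplify only wild type, then sequence fish giving just the flanking product.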